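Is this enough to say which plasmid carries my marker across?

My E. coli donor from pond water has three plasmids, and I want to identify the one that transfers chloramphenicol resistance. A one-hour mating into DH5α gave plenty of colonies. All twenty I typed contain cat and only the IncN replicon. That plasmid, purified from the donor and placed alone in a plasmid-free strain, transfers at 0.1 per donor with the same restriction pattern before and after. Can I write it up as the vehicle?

Yes, report the IncN plasmid as a self-transmissible carrier of cat. Extra recipients and re-mating of each product become worthwhile when transfer is around 10^-7 per donor or lower. Selection can then pick out rearranged plasmids, and the recipient may influence which you see. Labs differ on that effect, so check it with parallel recipients if you ever have such a donor. Your plasmid moves alone, unchanged, at 0.1 per donor, which leaves no rare event to explain. One recipient is sufficient. Include the strain, mating conditions and digest.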